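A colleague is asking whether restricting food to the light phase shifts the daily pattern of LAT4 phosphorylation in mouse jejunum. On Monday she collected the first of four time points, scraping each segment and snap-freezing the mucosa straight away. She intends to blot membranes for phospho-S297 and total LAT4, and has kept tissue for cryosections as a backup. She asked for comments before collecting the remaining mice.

Switch to washed, intact villi before you harvest another animal. Scrapings can leave LAT4 too degraded to quantify however fast they are frozen, probably because damaged cells mix with mucus and digestive proteases.

Use calcium- and magnesium-free PBS at 0–4°C, with protease and phosphatase inhibitors. Open the jejunum, gently wipe off the mucus, and cut 1–2 cm pieces. Shake them hard for 10 seconds in each of three 20 mL washes. Rotate them for 30 minutes in PBS with 2 mM EDTA and discard the liquid. Collect one fraction in fresh PBS after five gentle inversions and another after 15 vigorous ones. Check both for villi, pellet at about 400 × g for five minutes, and rinse before sonicating and preparing membranes.

Daily phosphorylation changes stay detectable, although any drift during isolation is unquantified. Report (phospho-LAT4/actin)/(total LAT4/actin).

Blot a pilot preparation beside Monday's material, looking for a weakened full-length band and smaller fragments. Plan to repeat Monday's time point so that all samples match. The cryosections offer no fallback, since the established phospho-S297 antibody does not work on them.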